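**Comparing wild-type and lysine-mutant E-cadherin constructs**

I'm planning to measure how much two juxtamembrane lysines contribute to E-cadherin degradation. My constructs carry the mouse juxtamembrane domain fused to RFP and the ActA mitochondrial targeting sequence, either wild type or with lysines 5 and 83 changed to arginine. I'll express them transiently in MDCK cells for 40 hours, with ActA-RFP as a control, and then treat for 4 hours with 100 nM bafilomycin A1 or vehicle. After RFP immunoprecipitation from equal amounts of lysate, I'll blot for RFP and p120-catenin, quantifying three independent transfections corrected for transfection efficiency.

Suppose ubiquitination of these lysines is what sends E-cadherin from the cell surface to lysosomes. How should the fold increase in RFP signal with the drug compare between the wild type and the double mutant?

Let's follow the fusion from the ribosome. It is made in the cytosol, and ActA anchors it in the mitochondrial outer membrane with the cadherin fragment facing outwards. It can bind p120 and may be ubiquitinated there, but it never reaches the cell surface or the endosomes that sort ubiquitinated cadherin to lysosomes.

So where does it go? Ubiquitinated outer-membrane proteins are generally extracted and degraded by the proteasome. Bafilomycin blocks lysosomal acidification and leaves that route running. The mutant might therefore be more abundant at baseline because it escapes the proteasome, but that difference cancels when we divide each construct's drug signal by its vehicle signal. It also needn't reflect how intact cadherin behaves.

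Could mitophagy supply a lysosomal route? For even a 1.5-fold rise, we would need roughly half a pool's worth of wild-type fusion delivered in four hours. Basal mitophagy probably delivers a few percent at most. The immunoprecipitation then collects much the same amount with or without drug.

We should expect a fold change near one for both constructs, like ActA-RFP, even though your hypothesis is true. That result would say nothing against the lysines' role at the surface. To test that role, we should put both mutations into full-length E-cadherin, confirm surface delivery, and chase surface-biotinylated protein with and without bafilomycin. There the wild type should show the larger rescue. With the present constructs, MG132 is the informative drug, although it tests only proteasomal turnover of the fragment.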